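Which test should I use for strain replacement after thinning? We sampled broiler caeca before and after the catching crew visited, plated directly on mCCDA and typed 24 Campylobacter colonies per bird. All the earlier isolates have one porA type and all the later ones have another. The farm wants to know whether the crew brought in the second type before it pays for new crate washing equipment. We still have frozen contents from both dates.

Sequence porA amplicons deeply from both sets of frozen contents before testing for replacement. Your argument needs the second type to have been absent earlier, and matching picks cannot even show that it was uncommon. Picking often overlooks a co-dominant type on the same plate and can return nothing but a minority type.

Bead-beat the contents, dilute the DNA tenfold to start, and amplify the short variable region in triplicate with a proofreading enzyme. Include blanks and a known mixture. Call exact variants, remove artefacts and compare dates at equal, saturating depth. At future visits, also sequence a sweep of each entire plate to see what is culturable.

If the second type was already abundant, the visit did not first introduce it. If it appears only afterwards, introduction becomes plausible, although the source remains unproven. A few early reads could be barcode cross-talk, and a shared porA type need not mean a shared strain.

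Evidence for this bias is narrow, so check your own picks against the reads before advising the farm.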